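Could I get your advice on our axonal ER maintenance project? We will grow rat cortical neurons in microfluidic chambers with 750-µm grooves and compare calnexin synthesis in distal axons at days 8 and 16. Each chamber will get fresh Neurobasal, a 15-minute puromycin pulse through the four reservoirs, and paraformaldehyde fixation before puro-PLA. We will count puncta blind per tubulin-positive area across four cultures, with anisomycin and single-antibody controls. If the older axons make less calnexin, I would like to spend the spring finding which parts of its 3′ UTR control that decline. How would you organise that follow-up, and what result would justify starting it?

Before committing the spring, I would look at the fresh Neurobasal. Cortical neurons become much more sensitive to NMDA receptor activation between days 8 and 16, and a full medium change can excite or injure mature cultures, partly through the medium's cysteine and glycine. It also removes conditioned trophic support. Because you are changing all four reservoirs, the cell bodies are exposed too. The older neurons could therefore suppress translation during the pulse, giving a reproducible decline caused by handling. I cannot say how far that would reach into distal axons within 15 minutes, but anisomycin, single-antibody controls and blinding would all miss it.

Exposing the cell bodies has a second consequence, because they also make labelled calnexin. Would any control distinguish their product from the axons' own? Anisomycin removes both. Distance is no guarantee either, as fast cargo at 1 µm/s covers 900 µm during the pulse. I cannot say how much arrives, but even a little from so large a source could rival axonal synthesis and change with age.

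I would therefore pulse only the axons, using conditioned medium and keeping the somatic reservoirs fuller to maintain isolation. Blank cell bodies in those chambers would confirm that it held. Sister chambers pulsed only on the somatic side would show the crossover at days 8 and 16.

The result that justifies the spring is a consistent fall in axon-only puncta above background in all four cultures, with somata unlabelled. Begin then with reporters carrying the calnexin or a neutral 3′ UTR, labelled the same way. Make overlapping deletions only if the calnexin version declines more than the neutral one.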